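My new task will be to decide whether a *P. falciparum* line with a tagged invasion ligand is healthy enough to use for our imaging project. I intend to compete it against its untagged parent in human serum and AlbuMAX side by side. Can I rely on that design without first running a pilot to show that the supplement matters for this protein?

Yes, because the design measures my own line's cost in each medium directly, whether or not they differ. AlbuMAX alone could pass a damaging tag, since losing a ligand can cost almost nothing there and a great deal in serum.

I'll adapt both lines to each medium, mix rings 1:1 in duplicate, and follow the tagged fraction, p, for five to eight cycles. Each cost is the negative slope of ln[p/(1−p)] against cycles. If both are tightly bounded near zero, I'll clear the line for imaging.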